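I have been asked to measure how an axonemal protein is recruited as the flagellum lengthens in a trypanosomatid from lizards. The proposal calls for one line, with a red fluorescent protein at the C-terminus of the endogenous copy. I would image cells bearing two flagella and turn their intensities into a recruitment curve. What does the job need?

A quick curve would pass off one fusion's schedule as the native protein's. In procyclic *Trypanosoma brucei*, C-terminal tags disrupt the old-flagellum preference that two ponticulus proteins show with N-terminal mNeonGreen. A *Leishmania mexicana* ortholog keeps its preference, so I need to see how my protein responds.

I'll build a line for each terminus, leaving the 3′ untranslated region intact in the N-terminal one. Both get fast-maturing mScarlet-I. With the slower original mScarlet, the lines might agree on a delay that belongs to the fluorophore.

For each cell, I'll calculate background-subtracted intensity per micrometre, divide the new flagellum's value by the old one's, and plot that against new flagellum length.

If both curves sit near one, I'll report entry during growth. If both stay low and maturation cannot account for it, I'll report late addition. If they separate, either tag could be responsible, and I'll base the recruitment curve on antibody staining of untagged cells.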